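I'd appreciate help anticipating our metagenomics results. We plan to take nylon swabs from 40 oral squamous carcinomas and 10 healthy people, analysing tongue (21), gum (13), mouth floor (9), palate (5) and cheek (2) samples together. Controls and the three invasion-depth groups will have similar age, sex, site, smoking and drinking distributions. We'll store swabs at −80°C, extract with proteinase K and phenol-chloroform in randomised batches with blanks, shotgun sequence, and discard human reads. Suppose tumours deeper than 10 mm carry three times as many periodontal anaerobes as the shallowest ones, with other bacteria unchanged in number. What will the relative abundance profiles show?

You would expect periodontal anaerobes, such as Fusobacterium, Porphyromonas and Prevotella, to take a larger share of the bacterial reads in the deepest tumours, with everything else taking correspondingly less.

Pooling sites could upset that, since tongue, gum and cheek carry different communities. To create or cancel a depth effect, however, site would have to track depth, for example if the deep tumours were mostly on the gum. Your groups have similar site distributions, so those differences add scatter within each group without appreciably favouring any of them.

The expected enrichment therefore holds. Its size depends on the starting share, because tripling the anaerobes also enlarges the total. If they make up a fraction p in the shallowest tumours, they will make up 3p/(1 + 2p) in the deepest. As illustrations, 5% becomes about 14%, 10% becomes 25%, and 20% becomes about 43%, so the rise in relative abundance will be less than threefold.

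The other bacteria will all shrink in share by a common factor while keeping their ratios to one another. With anaerobes starting at 20%, Streptococcus at 30% would fall to about 21% without losing a single cell. Expect group averages shifted towards anaerobes in tumours deeper than 10 mm, with some overlap between patients, and describe the accompanying declines as changes in proportion.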